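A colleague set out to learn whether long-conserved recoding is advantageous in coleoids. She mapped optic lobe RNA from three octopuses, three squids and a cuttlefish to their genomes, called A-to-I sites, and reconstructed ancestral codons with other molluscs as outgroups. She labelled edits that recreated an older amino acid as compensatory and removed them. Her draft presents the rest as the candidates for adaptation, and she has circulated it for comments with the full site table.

The removal should be undone. An adaptive site needs both amino acids to be tolerated, so adaptation and compensation both predict plenty of strong restorative editing. Nor are the retained sites necessarily adaptive, since some may now favour G. What distinguishes compensation is that genomic G should replace the edited A at least as fast as a neutral change.

I recommend reanalysing the full table, path by path. Ancestral editing should require two species other than the tested descendant, at least one descending from the ancestor, with their levels averaged. The tested species must also stay out of the conservation filter. Otherwise, the very substitutions being sought can disqualify their sites.

She should then tally nonsynonymous and synonymous sites above 10% editing, N and S, and below 5%, Nw and Sw. Provided weak sites favour A and stronger unwanted editing is removed no less efficiently, NA = S × Nw/Sw caps the strong sites favouring A. Without adaptation, at least NG = N − NA favour G.

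Ancestral adenosines retained in two other species give the path's nonsynonymous and synonymous A-to-G rates, RN and RS. Strong recoding sites should show at least NA × RN + NG × RS replacements. For significance, she should repeatedly sample each editing and substitution rate from a normal distribution with binomial variance, followed by Poisson draws for NA and both substitution counts. P is the proportion of totals no greater than her count. The share of N that must be made non-substituting to bring the median to that count estimates the adaptive fraction.

Labs disagree, for unresolved reasons, on whether these sites become G less or more often than synonymous edited sites. The revision must therefore vary species sampling and the calling rule separately. It should also try other trees, other thresholds, and backgrounds from edited genes, over 200 bases from recoding sites. Short branches lack power, overlapping paths are not replicates, and no deficit identifies an individual site as adaptive.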